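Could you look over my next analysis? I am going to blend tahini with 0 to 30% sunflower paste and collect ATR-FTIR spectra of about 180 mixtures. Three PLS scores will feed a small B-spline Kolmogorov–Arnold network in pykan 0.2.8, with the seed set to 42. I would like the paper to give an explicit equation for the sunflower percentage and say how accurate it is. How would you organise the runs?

Budget for about 25 runs. Seed 42 will reproduce your network's R², but with tahini spectra the symbolic step can give a very good equation on one run and an unusable one on an identical rerun.

Split the mixtures into calibration, validation and test sets first. Run ten seeds, and take three of them to about six repeats each, making sure these include the seed you eventually publish.

Each time, send all the calibration data through the network before converting, then refit the constants for 200 steps with the sparsity penalty off. Expect that pair of steps to gain a few hundredths in R² without eliminating failures. Write the equation to disk straight away.

Use the validation mixtures to get each equation's R² and its fidelity to the network, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are their respective predictions. Treat fidelity under 0.5 as a failure. Even faithful equations can give up about 0.1 in R², so rank the survivors by accuracy.

Then test the winner once and publish it, with failure counts and separate spreads within and across seeds.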